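A yeast biologist would naturally assume that a protein missing from the stress granule pellet was never in granules. But after mild heat, a protein can form visible foci and still stay in the supernatant, probably because its association collapses during lysis. Crosslink the cells first, and it turns up.

Now take the kinase aPKC, stalled on its substrate and isolated on beads. ATP alone releases it so quickly that its regulators seem unimportant. Isolation has probably removed bound ADP, and restoring ADP brings the regulation back. Both experimenters have apparently lost something weakly held on the way to the measurement.

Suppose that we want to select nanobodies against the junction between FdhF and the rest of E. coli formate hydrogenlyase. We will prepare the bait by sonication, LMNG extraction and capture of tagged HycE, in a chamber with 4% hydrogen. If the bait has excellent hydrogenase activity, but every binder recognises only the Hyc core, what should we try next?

Before buying a bigger library, notice that we are relying on a reversible contact lasting through an isolation. Such contacts give way while the robust parts still look healthy. Our active core is like the granule pellet, and FdhF is like the missing protein or the ADP. With hardly any junction in the bait, we would wrongly blame the library.

Those examples tell us where to look, but the remedy is particular to this enzyme. Purified under hydrogen, it remains active and loses nearly all FdhF, possibly because HycF becomes reduced. Changing the lysis method doesn't help. Purified in air, it keeps some FdhF, though the [NiFe] site suffers. So grow the cells fermentatively and remake the bait in air from lysis onward. Pool the gel-filtration fractions in which the 80 kDa band accompanies the Hyc subunits, confirm FdhF by mass spectrometry, and then repeat the selection.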